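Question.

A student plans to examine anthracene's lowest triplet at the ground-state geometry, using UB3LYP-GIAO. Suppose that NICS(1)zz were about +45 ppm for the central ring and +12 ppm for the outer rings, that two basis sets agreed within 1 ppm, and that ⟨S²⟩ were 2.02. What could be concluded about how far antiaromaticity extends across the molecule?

Model answer. All the evidence of reliability comes from within one approximation. An error common to every run adds nothing to their spread, so close agreement can greatly understate the uncertainty. Fluorescence assays of vesicle fusion illustrate this: replicates match, yet the signal can change sharply when the probes are swapped between the two vesicle populations.

The functional, like the probe arrangement, would never have been varied, so 1 ppm is not the error bar. The direction of its error has to be recalled, since its cause is unknown. For small acenes in T1, UB3LYP exceeds full π-space CASSCF by about 10–30 ppm, even with negligible spin contamination. The central ring's antiaromaticity survives such a shift, but the outer rings' does not. Concluding that antiaromaticity covers the whole molecule would be unjustified.

To classify the outer rings, the student should run state-optimised CASSCF-GIAO with all fourteen π electrons and orbitals active, using 6-311G(d). This places them within a few ppm of zero, making them nonaromatic. If that is too costly, the student should run UHF-GIAO at the same geometry and basis, as it generally errs towards aromaticity. A modest negative value beside the modest positive one would support "probably nonaromatic", with both numbers reported.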